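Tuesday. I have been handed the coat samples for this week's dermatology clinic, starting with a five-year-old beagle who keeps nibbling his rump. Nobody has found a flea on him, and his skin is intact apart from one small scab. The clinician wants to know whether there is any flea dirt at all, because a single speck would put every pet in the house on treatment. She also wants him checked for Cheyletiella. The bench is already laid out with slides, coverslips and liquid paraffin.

I should give half the brushings to a wet-paper test, put the other half under the microscope, and accept a positive from either. One oil mount for both questions would be convenient, but in dogs it can miss something like half of the positives that the pair would find, mainly those with very little dirt. Probably a lone fragment gets lost among skin scale, while its blood spreads into a conspicuous ring on damp paper.

I will brush his whole body vigorously with my fingertips over a clean surface, keeping the scab out because it could also stain. Then I will remove the hair and halve the debris, however clean it looks. This has to happen before I add liquid, since the same material cannot do both jobs.

One portion gets scattered on white blotting paper with three drops of water and left to dry for ten minutes. While waiting, I will mount the other in paraffin and scan the entire coverslip in rows at ×40 total magnification, with moderate light and the condenser lowered. I am looking for dark red commas or round particles, plus mites and eggs. Afterwards I will tap the back of the paper to shed the debris and inspect it for reddish halos.

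One halo or one characteristic particle means "present", and only two negatives mean "not detected". If the paper alone is positive, I will recheck him for scratches or bleeding. Mites get reported from the slide, and as it holds only half the material, I will collect more if it is negative and she still suspects them.

The support for this is thin, with no reference standard and nothing on badly damaged skin or whole-sample slides. Some paper-only positives could be false. I will keep the two readings in separate columns to see what each adds here.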